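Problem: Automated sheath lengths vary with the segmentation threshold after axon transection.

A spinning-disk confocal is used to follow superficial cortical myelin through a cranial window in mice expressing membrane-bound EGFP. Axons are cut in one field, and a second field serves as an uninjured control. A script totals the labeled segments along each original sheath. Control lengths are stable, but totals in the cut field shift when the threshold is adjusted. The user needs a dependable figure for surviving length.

Likely cause: Sheaths deprived of axons can thin into weakly fluorescent strands between bright remnants. Confocal detection may leave these strands near or below background, so the script probably reports too much loss. No threshold can recover membrane that was never recorded, and uniformly bright controls cannot reveal the fault.

Remedy: Repeat the series, from baseline onward, with two-photon excitation at 920 nm. Tune power, averaging, and threshold on sheaths in a previously cut field until the strands are distinguishable. Overlay the baseline trace, and review each break the script finds in single slices with increased contrast. Include dim strands in the length. Remove only lost ends and blank intervals above a working limit of about 1.5 µm, then calculate 100 × current length / baseline length.

Verification: Support for this explanation is qualitative, and two-photon detection also has limits. Record both fields with both instruments in one session. A confocal deficit found only in degenerating sheaths estimates your bias.

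If no two-photon system is available: Present the totals as probable minimum lengths, and do not treat segment counts as proof of breakage.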